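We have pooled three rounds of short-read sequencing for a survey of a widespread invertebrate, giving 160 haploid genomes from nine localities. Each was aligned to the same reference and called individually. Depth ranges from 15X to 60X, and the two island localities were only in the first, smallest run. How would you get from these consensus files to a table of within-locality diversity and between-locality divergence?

First find the depth at which genetic distance stops climbing, and restrict your main table to genomes above it. Using quality-masked calls, graph each genome's depth against its distance from the reference and from a fixed panel roughly equally related to all localities. Thinly sequenced genomes miss nonreference alleles, so your islands could appear falsely uniform.

Demanding calls in most or all samples may flatten that graph, but it does so by preferentially dropping variable positions, leaving conserved, reference-like sequence. Let each retained pair use every position called in both. Divide mismatches by that total, counting invariant positions, and average by chromosome arm within localities for π and across localities for Dxy.

Should an island lack two qualifying genomes, give it a ratio only. Divide its π by the π of equally shallow genomes from one well-sampled locality, using identical regions.

Finally, redraw the graph for the retained set. If the remaining effect rivals your locality differences, fit a curve f and multiply distances by f(standard depth)/f(observed depth). Emphasize comparisons, since even deep genomes can understate absolute diversity.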